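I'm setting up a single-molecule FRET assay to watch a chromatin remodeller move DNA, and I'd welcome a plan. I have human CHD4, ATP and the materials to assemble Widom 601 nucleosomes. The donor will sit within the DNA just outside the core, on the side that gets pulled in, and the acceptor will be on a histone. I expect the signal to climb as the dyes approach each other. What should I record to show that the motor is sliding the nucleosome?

Most people would first record nucleosomes alone, add CHD4 with ATP, and call any new rise sliding. That comparison leaves out binding. On entry-labelled 601 nucleosomes, CHD4 without ATP gives a gradual rise about half as large as with ATP, and the signal snaps back about as often. The label matters too: internal AF555, 9 bp outside the core, makes sliding less complete. That defect is known for one dye at one position, and results differ between labs, so test your own substrate as follows.

1. Assemble matched nucleosomes with and without the entry dye.
2. Remodel them side by side with CHD4 and ATP, separate the products on a native gel, and detect both with the same stain. Repeat the comparison. Consistently poorer sliding of the labelled version means that the dye interferes.
3. Record FRET with nucleosomes alone, with CHD4, with CHD4 plus non-hydrolysable AMP-PNP, and with CHD4 plus ATP. This step matters most for reading your traces, and you need it even if the gel looks normal, because binding and label interference are separate problems.
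4. Measure the rises in the same way throughout. Credit hydrolysis only with the amount by which the ATP rise exceeds the enzyme-only and AMP-PNP rises.
5. Keep the sudden falls out of any estimate of reversals or distance travelled, since they also happen without fuel.
6. To follow productive sliding, make a nucleosome with the dye on an exit end that has no linker. Sliding lowers that signal, while binding leaves it unchanged. A dye at the end of a 9 bp linker still responds to binding, so keep the end flush. This construct reports exit, and entry still needs its own measurement.

If your entry-labelled nucleosomes slide normally and the changes you score require hydrolysis, go ahead and interpret those changes as motor-driven movement.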